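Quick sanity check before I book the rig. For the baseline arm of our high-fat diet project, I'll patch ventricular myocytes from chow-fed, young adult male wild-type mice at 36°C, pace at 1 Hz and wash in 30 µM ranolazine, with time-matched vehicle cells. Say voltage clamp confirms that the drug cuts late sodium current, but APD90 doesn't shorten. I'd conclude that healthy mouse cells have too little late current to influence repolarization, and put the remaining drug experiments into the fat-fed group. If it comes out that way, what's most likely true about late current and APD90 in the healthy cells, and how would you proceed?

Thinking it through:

Your conclusion needs ranolazine to remove an inward current without also removing an outward one. The vehicle cells cover drift, and voltage clamp shows that the drug reached its target, but neither establishes selectivity. At 30 µM, the familiar worry is IKr block. Adult mouse ventricle relies very little on IKr, so that alone wouldn't trouble me.

That doesn't clear the drug, though. Mouse repolarization depends on transient outward, slowly inactivating and steady potassium currents, and I wouldn't assume that a drug acting on several channel types spares all of these at that concentration. APD90 falls on the slow tail of the action potential, where net current is small, so even modest potassium block could cancel the shortening you're looking for.

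The same arithmetic argues against dismissing the late current because it's small. Little inward current is needed to sustain that tail, and in your scenario there is enough to measure and inhibit. Sodium-calcium exchange also supports the tail and could dominate it, so a true null is possible, but ranolazine can't distinguish that from cancellation. Moving entirely to fat-fed cells would carry the ambiguity forward, since shortening there could look like a newly acquired role for late current when an existing one had merely grown.

I think it more likely than not that late current does contribute to APD90 in your healthy cells, with ranolazine's other actions masking it. I'm much surer that the flat result wouldn't establish its irrelevance. Book the rig, keep the chow-fed arm, and test both groups with low-dose tetrodotoxin, around 1 to 2 µM, which spares potassium channels. Confirm that it reduces late current, and track upstroke velocity because it will also block some peak current. I'd expect modest shortening in the healthy cells.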